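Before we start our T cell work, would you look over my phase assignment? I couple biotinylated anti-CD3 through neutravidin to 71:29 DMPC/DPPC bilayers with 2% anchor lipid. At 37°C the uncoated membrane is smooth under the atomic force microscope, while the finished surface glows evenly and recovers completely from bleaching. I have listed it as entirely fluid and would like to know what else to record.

An even glow and complete recovery arise whenever anchors move through connected fluid, even around gel patches too small to see. Neutravidin can apparently generate those patches slightly above the melting range, so your uncoated scan leaves the question open.

Repeat the scan at 37°C, add your normal neutravidin dose, and rescan after an hour. Also measure diffusion against equally loaded DMPC on the same support, taking even a small, consistent deficit seriously. The evidence for gel is indirect, so see whether new patches melt and reform with temperature before assigning a phase.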